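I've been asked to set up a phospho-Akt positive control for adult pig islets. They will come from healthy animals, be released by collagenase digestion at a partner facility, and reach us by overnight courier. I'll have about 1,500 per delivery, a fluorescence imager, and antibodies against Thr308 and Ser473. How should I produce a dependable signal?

I'd be expecting normal behaviour from living tissue that has just been through a lot. Cells react to preparation, and the reaction can suppress the function one hopes to see. Primary blood vessel cells given plasmid DNA probably mount a defence that holds down the introduced gene. Extra DNA helps erratically, while inhibiting the defence raises expression.

Here the provocation would be digestion and travel, and the suppressed function would be growth factor signalling. If I simply add ligand, I could get a faint band and blame good antibodies.

Shipped human islets can resist insulin and IGF-1 even without donor diabetes. Persistent mTOR/S6K1 activity, possibly from handling, feeds back on the IRS proteins linking receptor to Akt, and damping mTOR can restore the response. Labs disagree about this, and for pigs it's only my suspicion, so I'll test it.

After overnight recovery, I'll give groups of 150 islets vehicle, 100 ng/mL IGF-1, the mTOR-lowering sensitizer MSDC-0160, or both, for 90 minutes at 37°C. I'll try the sensitizer at 10, 20 and 50 µM. If I'm right, the pair should beat IGF-1 alone at both sites, relative to total Akt, while phospho-S6, a marker of mTOR activity, falls. I'll keep the lowest effective dose, or drop the drug if ligand alone works reproducibly.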